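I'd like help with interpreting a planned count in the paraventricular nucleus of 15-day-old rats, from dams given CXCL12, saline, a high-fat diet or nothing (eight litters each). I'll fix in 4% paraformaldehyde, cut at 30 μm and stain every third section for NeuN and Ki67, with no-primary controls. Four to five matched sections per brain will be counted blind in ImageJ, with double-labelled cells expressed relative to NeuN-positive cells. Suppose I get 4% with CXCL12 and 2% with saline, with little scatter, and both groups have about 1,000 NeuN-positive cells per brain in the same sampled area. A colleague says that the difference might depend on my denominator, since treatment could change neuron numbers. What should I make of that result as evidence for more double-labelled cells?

I can check the denominator with arithmetic. For it alone to turn 2% into 4%, the CXCL12 brains would need half as many NeuN-positive cells. Both groups have about 1,000 in the same area, so I am comparing roughly 40 double-labelled cells with 20.

Next I consider the processing. Paraformaldehyde can mask epitopes and add autofluorescence, while secondary antibodies can stick nonspecifically. These would have to differ substantially by treatment to produce a doubling, which is unlikely with shared processing, clean no-primary controls and matching NeuN counts. The saline group also accounts for injection stress.

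Section thickness deserves a check, because within 30 μm a dividing glial nucleus can overlie a neuron. Since Ki67 marks cycling cells and NeuN generally marks postmitotic neurons, I would confirm in optical sections that both signals occupy one nucleus before calling it true coexpression.

I would take the result as good evidence of about twice as many cells scored as double-labelled in the sampled region after CXCL12, and the denominator does not explain it. Claiming that these are neurons born during treatment would be a separate step, requiring birth dating with BrdU or EdU.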